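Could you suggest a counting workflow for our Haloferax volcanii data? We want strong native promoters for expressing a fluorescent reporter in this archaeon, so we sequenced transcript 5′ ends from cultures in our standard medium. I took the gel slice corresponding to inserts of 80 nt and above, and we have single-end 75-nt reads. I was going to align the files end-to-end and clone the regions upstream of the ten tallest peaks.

Libraries like yours can carry short inserts through the gel, and the sequencer reads through them into the 3′ adapter. This can affect about half the reads, so direct alignment could badly distort your peaks.

Measure your adapter fraction, remove the adapter, and then align. Retry failures as ever shorter exact 5′ prefixes, down to about 15 nt. At each peak, tally full-length reads, adapter-confirmed short inserts by length, and other rescued prefixes separately. Favor promoters with plenty of full-length reads. Peaks dominated by short inserts might reflect abortive transcription, although that is uncertain, and your reporter will test their useful output.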